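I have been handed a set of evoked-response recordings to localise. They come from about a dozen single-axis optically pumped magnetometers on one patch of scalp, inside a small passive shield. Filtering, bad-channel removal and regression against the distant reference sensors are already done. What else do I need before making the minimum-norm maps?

I should try first-order homogeneous field correction, multiplying data and lead field by M = I − N pinv(N), where N holds the n sensors' unit orientations, then inverting at rank n − 3. Amplitudes may halve, which tempts me to skip it, but leftover interference can shrink much further. So I'll process identical trials with and without it and compare SNR, |peak mean − baseline mean| / baseline standard deviation. It stays if SNR rises across participants and the source is anatomically plausible. Lost amplitude alone cannot tell me that.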